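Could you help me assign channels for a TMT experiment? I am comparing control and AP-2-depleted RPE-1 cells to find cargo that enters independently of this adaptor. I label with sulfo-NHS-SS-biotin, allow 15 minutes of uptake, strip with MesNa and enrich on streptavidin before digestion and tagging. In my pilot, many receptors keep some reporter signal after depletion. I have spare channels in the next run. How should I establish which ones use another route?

Give those channels to never-warmed, stripped cells and unstripped surface samples from both conditions. Receptors can pile up outside depleted cells, where biotin that escapes MesNa would imitate a second entry route.

Beforehand, stain fixed, permeabilized cells with fluorescent streptavidin for flow cytometry. As fractions of unstripped signal, the cold stripped control gives r, and the increase with warming gives f. Surface carryover makes up r(1 − f)/[f + r(1 − f)] of your signal, so it matters more as depletion lowers uptake.

If it could explain the persistent signal, follow stripping and iodoacetamide quenching with 25–50 µg/mL free streptavidin in PBS with 1% BSA. Treat intact cells for 30 minutes on ice, then wash five times, or the excess will mask internalized cargo during lysis.

Subtract each identically treated cold channel peptide by peptide before forming ratios, and account for surface abundance.

Stripping performance is inconsistent across labs, and the block has little independent validation. Confirm that it brings cold controls down to unlabeled levels while sparing intracellular staining.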